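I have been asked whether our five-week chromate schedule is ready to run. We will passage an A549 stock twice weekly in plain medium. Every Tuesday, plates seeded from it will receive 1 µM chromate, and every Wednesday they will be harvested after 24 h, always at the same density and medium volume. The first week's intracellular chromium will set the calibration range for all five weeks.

Five weeks of dosing, with a range chosen from the first day, makes me pause. Living things under prolonged treatment often drift away from their earlier response. I think of fruit flies held in the cold, whose ovaries shut down and then start producing yolk again while it is still cold. A549 cells carried for weeks in chromate can hold just a third or so of what they held after one day.

But that requires the same population to stay exposed. Tracing ours through the schedule, I see that the stock never meets chromate, and each treated plate is used up the next day. Week five is as much a first exposure as week one.

The first harvest is therefore a fair guide to the rest. I will centre the standards on it and approve the schedule as written.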